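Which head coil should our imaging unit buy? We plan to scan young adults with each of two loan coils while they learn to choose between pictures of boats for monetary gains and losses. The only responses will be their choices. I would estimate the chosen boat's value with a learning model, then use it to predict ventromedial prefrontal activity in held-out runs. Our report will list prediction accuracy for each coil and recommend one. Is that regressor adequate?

Best answer: Yes. Extra measurements become necessary when you claim that this region represents value. In young adults who rate their confidence while learning from monetary gains and losses, the ratings predict its activity during option viewing better than fitted value does, so such a claim requires both variables in one regression.

Your report concerns prediction accuracy alone. A held-out prediction is equally accurate whether the underlying signal reflects value, confidence or both. Keep the task as it is, apply the same model to both coils, and recommend the one that predicts better.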